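A yeast geneticist would assume that a detection tag leaves a mutation's character alone. But one altered cell-cycle protein reportedly aggravates defects in leaving mitosis when tagged, while easing them untagged. The mechanism is unknown.

I also read that two dyed peptides can seem to mix differently in fibers when their dyes trade places, probably because each is perturbed in its own way. The shared pattern is that labelling everything doesn't make the effects cancel.

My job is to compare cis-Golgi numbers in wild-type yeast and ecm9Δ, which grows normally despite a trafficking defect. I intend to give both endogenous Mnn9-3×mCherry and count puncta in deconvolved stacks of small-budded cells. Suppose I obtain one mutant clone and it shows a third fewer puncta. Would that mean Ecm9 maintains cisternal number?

I'd be counting on a label to act equally in unequal contexts, which is where such cancellation fails. My contexts are the two strains. The tag probably weakens Mnn9, a wall-building enzyme, and only the mutant lacks the reserve to cope. A lone clone might carry a suppressor or a shortened tag.

Unlike those cases, mine has a problem even without the label: Mnn9 and Anp1, besides resisting tagging in ecm9Δ, are depleted from its Golgi. I could be counting lost enzyme as lost cisternae.

I'll withhold the conclusion and use Yol107w-3×EGFP, since I need a marker outside this pathway and both strains accept it. I'll confirm its compartment against Anp1 in wild type, measure total and punctate signal, and check that restoring ECM9 reverses any difference.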